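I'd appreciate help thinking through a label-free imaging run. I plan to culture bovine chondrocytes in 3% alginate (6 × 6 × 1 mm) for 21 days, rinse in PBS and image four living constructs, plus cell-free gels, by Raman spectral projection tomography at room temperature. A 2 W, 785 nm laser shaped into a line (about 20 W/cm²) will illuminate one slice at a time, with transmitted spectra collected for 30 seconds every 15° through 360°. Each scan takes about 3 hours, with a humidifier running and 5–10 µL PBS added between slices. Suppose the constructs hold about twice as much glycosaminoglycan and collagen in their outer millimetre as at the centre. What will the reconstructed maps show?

My first thought is whether the construct stays unchanged while the projections accumulate. Two watts sounds severe, but it is spread into a line, and water absorbs only roughly 0.02 to 0.03 per centimetre at 785 nm. That deposits about 0.5 W/cm³ in a thin illuminated slice, so I would expect warming of a few degrees from room temperature, well short of damaging cells or denaturing collagen in a rinsed, unpigmented gel.

Next I wonder about the gel's shape, since it holds only 36 µL. Drying could concentrate the rim, while PBS can draw calcium out of alginate and swell it. However, each slice takes about 12 minutes, and 5–10 µL in that interval should cover evaporation in humidified air. These small additions are also much gentler than a prolonged PBS soak, and the deposited matrix helps hold the gel together. Creating or erasing a twofold gradient would take gross local shrinkage or swelling, which seems unlikely and would be visible.

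Finally, I consider scattering, because back-projection assumes approximately straight light paths. Three weeks of matrix deposition will make the gel cloudier, blurring boundaries and possibly brightening edges in the raw intensity. Still, a 1 mm thick alginate construct should remain translucent, especially through its short dimension. Taking matrix signals relative to a water or alginate band should cancel much of the shared attenuation. The cell-free gels will expose geometric edge artefacts and supply the alginate spectrum for unmixing, although they will scatter less than the constructs.

I therefore expect the maps to show the real pattern, with a glycosaminoglycan-rich and collagen-rich border around a weaker centre, and no comparable matrix rim in the cell-free gels. The transition will be smoothed, so the measured contrast will probably be somewhat below twofold. I would read the maps as relative distributions and expect little resolved detail across the 1 mm thickness.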